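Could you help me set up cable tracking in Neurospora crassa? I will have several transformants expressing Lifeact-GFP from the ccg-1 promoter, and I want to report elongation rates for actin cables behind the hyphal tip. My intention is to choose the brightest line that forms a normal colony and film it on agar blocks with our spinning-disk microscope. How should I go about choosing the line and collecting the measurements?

Choose the dimmest line in which you can still follow cable ends. Any actin-binding probe can disturb actin at a high dose. In Aspergillus nidulans with ectopic, alcA-driven Lifeact, excess probe can slow cables about sixfold and lengthen them while colony size stays normal. That makes your brightest line a risk, although it does not show that your Neurospora is affected.

1. Rank the transformants by fluorescence at identical microscope settings.
2. Take the faintest trackable line and a clearly brighter one. They must differ in probe expression, since turning down the laser leaves the dose unchanged.
3. Film both on the same medium at the same temperature.
4. For cables that remain in focus, record length and divide each gain in length by the elapsed time.

The Aspergillus remedy, replacing glycerol with 2% threonine plus 0.01% glucose, adjusts alcA expression, so don't assume it transfers to your promoter or species.

If the two doses agree, report the rate along with that check. If the fainter cables are faster and shorter, reject the bright line and confirm the faint line's rate at another low dose.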